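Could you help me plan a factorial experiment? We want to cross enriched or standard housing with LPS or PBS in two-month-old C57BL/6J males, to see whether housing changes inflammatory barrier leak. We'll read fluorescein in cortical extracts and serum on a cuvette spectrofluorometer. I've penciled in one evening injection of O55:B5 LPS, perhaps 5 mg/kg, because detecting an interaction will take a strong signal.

Settle the dosing schedule before filling the four groups. A single 5 mg/kg dose can kill these mice, leaving you to compare selected survivors, while dropping to 3 mg/kg may leave too little leak. Giving 2 mg/kg on two evenings running produces cortical leak, and what evidence there is suggests that deaths are rare. Outcomes differ from lab to lab, so start with a small pilot using your own mice and LPS lot.

1. Keep standard-housed mice on 12 hours of light and 12 of darkness. Have approved humane endpoints in place.
2. Make the LPS up to 0.5 mg/mL in PBS, using stock thawed at most twice.
3. Assign mice to a single 4 mg/kg dose, two daily 2 mg/kg doses, or PBS on either schedule.
4. Inject intraperitoneally one hour into darkness, under red light. Keep to this time, because morning injections give less leak. For 2 mg/kg, give 4 µL per gram, and repeat the same volume the next evening.
5. Wait 24 hours after the last injection, note survival, and give 100 µL of 100 mg/mL sodium fluorescein under the skin.
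6. After another 45 minutes, anesthetize, take serum, perfuse, and dissect and weigh the cortex.
7. Read extracts and diluted serum against standards within your instrument's linear range. Correct for dilution, then divide fluorescein per gram of cortex by fluorescein per microliter of serum.

You are looking for uptake clearly above matched controls in animals that survive the challenge. Should neither schedule deliver that, check the room lighting, LPS potency and assay before touching the dose. Should the single injection deliver it, use that. Should only the two-evening schedule deliver it, use that in both housing conditions and give every control two PBS injections.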